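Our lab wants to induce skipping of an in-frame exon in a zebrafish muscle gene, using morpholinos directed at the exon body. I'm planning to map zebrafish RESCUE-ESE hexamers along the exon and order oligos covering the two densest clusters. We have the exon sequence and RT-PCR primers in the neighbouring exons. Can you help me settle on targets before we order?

Don't let that map alone choose your oligos. Most hexamers in the zebrafish list are C-rich and A-poor, and the list favours amino acids avoided near zebrafish exon boundaries, which themselves look much like mammalian ones. Whether the C-rich motifs are working enhancers is unknown.

Make a second map, trying the human list first, and note each cluster's A and C content. Shortlist regions supported by both maps. Where they disagree, treat the ranking as unresolved and order one candidate from each. Inject them separately, and choose by the exon skipping you see on RT-PCR.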